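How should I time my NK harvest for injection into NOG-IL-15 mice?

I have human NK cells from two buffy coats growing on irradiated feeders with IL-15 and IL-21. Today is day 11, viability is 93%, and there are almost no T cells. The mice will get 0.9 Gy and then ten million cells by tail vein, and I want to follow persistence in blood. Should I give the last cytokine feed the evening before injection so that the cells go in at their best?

Skip that feed. Two to four days before injection, wash the cells and reseed at about one million per mL in RPMI with 10% serum, adding no further cytokines. Fully activated cells can cause weight loss within 48 hours, severe with some donors, and washing at harvest leaves them activated. Resting can prevent this without apparent loss of persistence, since the host supplies IL-15. Confirm that CD69 falls while viability holds. Evidence is limited, so pilot both donors in irradiated mice, checking daily weights and plasma human IFN-γ under your humane endpoints.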